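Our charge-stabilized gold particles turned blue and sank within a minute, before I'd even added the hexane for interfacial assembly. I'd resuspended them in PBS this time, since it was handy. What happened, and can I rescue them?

The salt in PBS aggregated them. Its roughly 150 mM NaCl screens the repulsion between particles, and their plasmons couple on contact, turning the sol blue. Once they have sunk, this is usually irreversible.

- If the batch is precious, remove the supernatant, add ultrapure water and sonicate briefly. Reuse it only if the red color and original UV-vis spectrum return without a long-wavelength shoulder.
- Otherwise, resuspend fresh particles in ultrapure water or 0.1 to 1 mM trisodium citrate. Limit washing to one or two spins, since losing citrate also destabilizes them.
- If you need PBS, coat them with thiolated PEG first, though this changes their interfacial assembly.

For assembly, add the hexane first, then add ethanol slowly until a metallic sheen appears. Test any new medium on 100 µL beforehand.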